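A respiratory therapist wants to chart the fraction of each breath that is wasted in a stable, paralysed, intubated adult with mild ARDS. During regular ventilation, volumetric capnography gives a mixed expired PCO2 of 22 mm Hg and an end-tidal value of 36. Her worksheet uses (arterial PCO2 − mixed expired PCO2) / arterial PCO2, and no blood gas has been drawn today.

Ordinary breaths sample incompletely mixed, incompletely emptied lung, so end-tidal = arterial − gap. Substituting 36 therefore understates the fraction.

The gap is not fixed. Pausing probably mixes alveolar gas and moves it towards venous PCO2, while prolonged expiration empties slow units. If tolerated, hold end-inspiration for 10 seconds, read P at the end of the first 4-second exhalation, and restore ventilation.

Then P ≈ arterial + 1.5 mm Hg, with a standard deviation near 3, so the fraction ≈ 1 − 22/(P − 1.5). Evidence is sparse, so confirm with pre-hold arterial blood when possible.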